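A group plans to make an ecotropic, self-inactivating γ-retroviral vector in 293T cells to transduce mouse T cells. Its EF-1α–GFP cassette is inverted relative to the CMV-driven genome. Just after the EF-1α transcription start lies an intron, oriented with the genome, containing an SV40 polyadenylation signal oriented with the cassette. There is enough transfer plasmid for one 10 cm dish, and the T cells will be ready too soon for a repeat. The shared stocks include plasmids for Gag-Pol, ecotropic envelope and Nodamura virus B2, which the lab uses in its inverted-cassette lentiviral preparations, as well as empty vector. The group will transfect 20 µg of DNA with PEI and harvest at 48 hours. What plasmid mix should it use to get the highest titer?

With the cassette inverted, EF-1α can make RNA complementary to the vector genome in the producer cells. The resulting double-stranded RNA could reduce titer, which is the reason to include B2 in the lab's lentiviral preparations.

This construct has another feature, though. The polyadenylation signal faces the same way as EF-1α and lies just after its start, so those transcripts should end early, before copying most of the cassette. The intron faces the other way, so it cannot be spliced from them. It can be spliced from the genomic RNA, removing the signal and restoring GFP expression in the T cells. The design should therefore already prevent most of the long duplex RNA that B2 would counter.

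Some readthrough is possible, and a short overlap remains, but the SV40 signal is strong and I expect little residual burden. Unspliced genomes could be packaged and give silent proviruses, and some SV40 fragments can also polyadenylate in the reverse direction. Those are risks of the construct itself, which B2 would not be expected to repair.

Would a little B2 be harmless insurance? A tiny amount would cost little but probably achieve little. Several micrograms would displace useful plasmid, and an abundant RNA-binding protein could interfere with production. With antisense RNA already curtailed, I expect any benefit to flatten early and then become a loss. Empty vector would only dilute the useful DNA.

The remaining proportions have limits too. Too little transfer plasmid leaves particles without genomes, while too much crowds out Gag-Pol. Envelope should saturate at a smaller share, and the ecotropic protein should not fuse human producer cells, which lack a functional receptor. Twenty micrograms is reasonable for this dish, and 48 hours allows expression to build before the culture deteriorates.

I would transfect 10 µg of transfer plasmid, 7 µg of Gag-Pol and 3 µg of ecotropic envelope, with no B2 or empty vector. My one precaution would be to use the supernatant fresh. I am fairly confident about omitting B2, while the exact ratio is a judgment within what is probably a broad optimum.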